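"A fifth of my particles have decomposed," says the hurried chemist, watching Prussian Blue lose absorbance on moving from water to neutral buffer. But that immediate drop reverses with acid. Only part of the eventual fading reflects destruction.

A biochemist can slip likewise, attributing all the DNA freed by a ligand to weakened protein binding, when the ligand may just be stopping the two from precipitating together. Both have named a change after only one of its sources.

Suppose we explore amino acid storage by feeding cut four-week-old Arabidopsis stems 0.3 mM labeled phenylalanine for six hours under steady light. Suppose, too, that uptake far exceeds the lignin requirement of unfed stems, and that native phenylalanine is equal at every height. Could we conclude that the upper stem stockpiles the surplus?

Disappearance from the feed has several sources too. Storage stands where decomposition and weakened binding stood, while unmeasured metabolism pads the figure as pH and solubility did. We could announce a reservoir that doesn't exist.

In fact, these stems hold twenty to thirty times less free label above their first 2 cm than within it, with native pools level throughout. Lignifying tissue at the base probably removes the label as it arrives. Feeding also seems to stimulate lignification, so part of our surplus was never spare. To test storage, measure free labeled phenylalanine directly in rinsed 2 cm segments from the cut upward, assay leaves, flowers and siliques separately, and report the balance as untraced.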